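A cell biologist naturally assumes that a tag shared by two proteins cancels out. Yet an overproduced mutant kinase can gather at the tips of cilia, unlike its normal counterpart, when both carry green fluorescent protein. With another tag the pile-up vanishes, possibly because the green one sticks to itself.

Similarly, a light-driven ion pump tested in frog eggs can fall silent when a tag is joined to its tail, perhaps through obstruction or poor delivery to the surface. In both cases, a property of the fusion is mistaken for a property of the protein.

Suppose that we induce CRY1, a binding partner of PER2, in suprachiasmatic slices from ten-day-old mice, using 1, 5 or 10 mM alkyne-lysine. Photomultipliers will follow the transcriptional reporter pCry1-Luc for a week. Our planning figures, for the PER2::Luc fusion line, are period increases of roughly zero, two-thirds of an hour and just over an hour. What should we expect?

These figures also belong to a fusion. PER2, like the kinase and the pump, carries an extra protein that might change its interactions, whereas our slices leave it native. That explanation is untested, and the analogies cannot supply a direction. It is a particular fact about these lines that the fusion responds less, so copied figures will run low.

Provisionally add 0.7–1 hour at each dose. Expect nearly an hour at the supposedly inactive 1 mM, about an hour and a half at 5 mM, and up to about two hours at 10 mM, roughly double the borrowed values at the higher doses. Keep all three doses and, because the evidence is limited, refine these estimates by piloting both lines with one virus batch.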